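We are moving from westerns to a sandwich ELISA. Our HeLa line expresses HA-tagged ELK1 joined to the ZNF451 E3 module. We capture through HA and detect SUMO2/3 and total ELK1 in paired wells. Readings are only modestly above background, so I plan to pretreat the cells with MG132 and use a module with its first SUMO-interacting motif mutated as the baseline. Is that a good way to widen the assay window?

Best answer: Both choices could narrow it. Harvest without MG132, because blocking the proteasome can reduce the modification this module drives, probably by tying up free SUMO2/3 on other proteins. That happens before lysis, so an ELISA inherits the loss. For your baseline, mutate both SUMO-interacting motifs, as one intact motif can support activity in cells.

Findings on MG132 are limited and vary between labs. Run vehicle and drug on one pilot plate, divide SUMO2/3 by captured ELK1, and adopt the pretreatment only if that ratio clearly rises.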